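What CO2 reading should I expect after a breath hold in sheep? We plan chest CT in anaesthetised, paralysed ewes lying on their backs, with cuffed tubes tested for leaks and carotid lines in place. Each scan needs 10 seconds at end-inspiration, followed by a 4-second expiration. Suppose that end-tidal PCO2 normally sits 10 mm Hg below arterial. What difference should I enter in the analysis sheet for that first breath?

A leak around the tube would be most people's concern, but you have tested for that. Notice instead that you want to carry an offset from a system in motion over to one that has been standing still. An offset from inert dilution would survive. One caused by incomplete exchange between fast and slow regions can fade while they stand.

A recumbent sheep's lung is unevenly ventilated, and your scan gives it time to even out. I therefore suspect the difference will be well under 10. Adding the full amount back would make your ewes look underventilated.

The firm guidance comes from adult humans. A 10-second inspiratory hold with a 4-second expiration closes essentially their whole average gap, even in non-severe acute respiratory distress syndrome, so fixed dead space is the wrong model. Mixing and reopening of collapsed units probably contribute. The breath reads 1–2 mm Hg above arterial (SD about 3), but don't assume those figures for sheep. Leave the cell blank, draw carotid blood immediately before the holds, and calculate your own mean difference and scatter, allowing for repeats within ewes.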